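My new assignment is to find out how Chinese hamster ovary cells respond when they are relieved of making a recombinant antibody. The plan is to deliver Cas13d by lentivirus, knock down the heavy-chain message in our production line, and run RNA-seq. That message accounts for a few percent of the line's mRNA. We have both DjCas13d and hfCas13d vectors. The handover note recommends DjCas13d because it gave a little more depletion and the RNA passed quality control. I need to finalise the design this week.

A few percent of all mRNA means tens of thousands of transcripts per million, which is an enormous supply of activator for Cas13d. Target-bound enzyme cuts other RNAs too. With DjCas13d, I could see hundreds of changed genes and read them as relief from secretory burden when they really came from the nuclease. Passing quality control does not help, since this can happen with intact rRNA. Nor does a non-targeting guide, which never turns the enzyme on.

My default is therefore hfCas13d. It generally depletes about as well while disturbing far fewer genes, and a small knockdown advantage is not worth an unreadable result. However, that preference comes from limited work with transient transfection in human and mouse cells, and other labs' findings are mixed. I have to retest it for hamster cells and lentivirus.

First, I will set up each enzyme with the heavy-chain guide and a non-targeting guide, all co-expressing a fluorescent protein that neither guide recognises.

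Second, about 24 to 48 hours after enzyme and guide are expressed, I will measure fluorescence and take the ratio of targeting to non-targeting within each enzyme. A reproducible drop below one suggests collateral cleavage. I will also inspect the traces for extra bands beneath 28S. Passing both checks would be encouraging but not conclusive.

Third, if hfCas13d removes too little message, I will screen more guides. I will not assume that low DjCas13d expression is harmless.

Fourth, if the pilot supports it, I will sequence replicated hfCas13d samples with both guides, then check whether reporter or Cas13d reads fell with targeting.

Finally, I will confirm the main findings with siRNA against the heavy chain. A target this abundant can provoke some bystander cutting even from hfCas13d, so if both enzymes clearly dim the reporter, siRNA will become the main experiment.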